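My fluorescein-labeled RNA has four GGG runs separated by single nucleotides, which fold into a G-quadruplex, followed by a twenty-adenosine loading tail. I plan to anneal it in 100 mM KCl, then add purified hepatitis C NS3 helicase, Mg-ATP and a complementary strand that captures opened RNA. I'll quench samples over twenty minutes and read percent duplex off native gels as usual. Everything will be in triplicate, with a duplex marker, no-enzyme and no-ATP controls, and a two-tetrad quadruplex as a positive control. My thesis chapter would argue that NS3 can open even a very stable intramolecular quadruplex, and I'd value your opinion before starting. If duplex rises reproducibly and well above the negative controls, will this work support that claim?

Three tetrads joined by single-nucleotide loops make an exceptionally stable RNA quadruplex in 100 mM KCl, so spontaneous capture over twenty minutes should be slight. Any that occurs, including after quenching, will appear in the no-enzyme lane. Opening caused merely by NS3 binding will appear in the no-ATP lane. Neither would explain a rise well above both.

Degradation is also an unlikely source of false signal. A contaminating nuclease would mostly produce faster-running labeled fragments, which the duplex marker should distinguish from full-length product.

The harder question is what the annealing step actually produces. G runs can associate between strands as well as within one, and high potassium and concentrated RNA favor dimers and larger assemblies. Short-looped parallel quadruplexes also stack on each other. Such species carry the same fluorescein and can resist the capture strand, leaving the negative controls clean. Yet they offer several loading tails and may contain imperfect tetrads, so NS3 could open them more readily than the intended monomer. Once captured, every strand gives the same duplex, whatever its origin.

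If, for example, a quarter of the RNA were in such assemblies, a reproducible, ATP-dependent rise to 20 percent duplex could occur without a single intramolecular quadruplex being opened. Triplicates would repeat that error, and the two-tetrad control would show only that the enzyme works. The intended fold may well dominate, but percent duplex cannot establish that it is the species reacting unless conversion clearly exceeds everything else present.

As it stands, a positive result would support ATP-dependent opening of this RNA, with a real risk that the intramolecular claim is wrong. Before starting, anneal dilute and establish a stable monomer, using native mobility against size standards and concentration-independent melting at potassium low enough to reveal the transition. Then quantify each starting band through the time course on potassium-containing gels. If the monomer disappears as duplex accumulates, the chapter can make its claim with good confidence.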